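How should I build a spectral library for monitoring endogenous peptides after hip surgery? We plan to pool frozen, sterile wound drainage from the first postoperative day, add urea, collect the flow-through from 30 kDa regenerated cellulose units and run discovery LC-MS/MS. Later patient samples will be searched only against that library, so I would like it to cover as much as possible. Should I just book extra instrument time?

Change the extraction before buying more time. Fresh surgical wound fluid gives fewer identified peptides and proteins in urea alone than in urea plus RapiGest, and anything missing from your library will be invisible in every later search.

For each preparation, take a full 100 µL of the pool, because 25 or 50 µL gives fewer identifications. Add 300 µL of freshly made 8 M urea in 10 mM Tris, pH 7.4, with enough RapiGest for 0.05% overall. Leave it for half an hour at room temperature, then centrifuge in a rinsed unit for half an hour at 14,000 g. Follow with 100 µL of the same buffer and combine the filtrates. Acidify, clean up on StageTips and inject undigested. Expect a few thousand peptides.

You can substitute 0.1% trifluoroacetic acid, but you will lose around a sixth of the peptide count.

Duplicates may have only about three-fifths of their identifications in common, so spend your extra hours on replicate RapiGest preparations. Merge those into the library, and extract the patient samples identically.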